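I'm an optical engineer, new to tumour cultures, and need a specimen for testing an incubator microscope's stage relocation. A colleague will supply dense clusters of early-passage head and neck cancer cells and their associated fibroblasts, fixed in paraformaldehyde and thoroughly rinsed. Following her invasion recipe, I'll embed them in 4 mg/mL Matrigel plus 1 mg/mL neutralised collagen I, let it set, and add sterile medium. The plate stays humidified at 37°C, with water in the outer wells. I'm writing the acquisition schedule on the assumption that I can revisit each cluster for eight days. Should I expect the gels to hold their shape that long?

The usual reason a gel like this loses its shape is the cells inside it. Living cancer-associated fibroblasts pull on collagen, and dense clusters can shrink a soft gel or tear it from the well within days, while secreted proteases loosen the matrix. But these clusters have been fixed in paraformaldehyde. They cannot pull, divide, migrate or secrete, so the lifetime of a live invasion culture tells me little about this specimen. Any enzyme activity surviving fixation should be negligible.

That leaves the material itself. Matrigel at 4 mg/mL is soft but concentrated enough to set, and neutralised collagen at 1 mg/mL adds a fibrous network. Both remain gelled at 37°C, and such mixtures routinely sit under medium for longer than a week. Cooling would soften the Matrigel, but the plate stays warm on an incubator microscope.

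Leftover fixative should be minimal after thorough rinsing, and there are no living cells for it to harm. Evaporation is limited by the humidity and the water in the outer wells. Microbial growth is possible in any warm medium, but ordinary sterile handling makes it a small risk. Dense clusters may sink while the mixture is liquid, although they should be held in place once it sets. Normal stage movements are unlikely to dislodge an attached gel.

Since the purpose is testing relocation, I also wonder about movement too small to count as a change of shape. The gel and plate may settle slightly as they equilibrate, which could be mistaken for stage error, but I expect that mostly in the first hours.

Yes, I expect with good confidence that the gels will hold for eight days, and I would write the schedule as planned. I would just record the reference positions after the plate has spent a few hours warming on the stage.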